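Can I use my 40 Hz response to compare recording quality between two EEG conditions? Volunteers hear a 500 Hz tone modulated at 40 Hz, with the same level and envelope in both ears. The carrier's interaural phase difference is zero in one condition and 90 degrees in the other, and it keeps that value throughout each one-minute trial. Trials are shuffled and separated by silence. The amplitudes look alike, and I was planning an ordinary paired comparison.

A peak like yours arises because neural activity locks to the sound's envelope, so it survives averaging while unrelated activity tends to cancel.

In some binaural experiments, a second response contributes to that peak. When interaural phase switches regularly at envelope minima, the modulation rate is a whole multiple of the switch rate, and a harmonic of the switching response lands in the envelope bin. This may inflate the amplitude near 40 Hz, which is why modulation near 80 Hz is a safer quality check in those designs.

Your phase difference stays fixed for the entire trial. There is no train of switches to generate those harmonics, so keep 40 Hz and proceed as planned.

1. Drop the first second of each trial to exclude the onset response, and divide the rest into one-second epochs, each holding 40 complete modulation cycles.
2. Apply the same reference, filters and artifact threshold to both conditions. Record the fraction rejected, and retain equal numbers of epochs per condition for each volunteer.
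3. Fourier transform the epochs, average the complex spectra within each volunteer and condition, and take the magnitude at 40 Hz.
4. Estimate noise from several bins on either side, avoiding mains interference, and confirm that the response stands clearly above it.
5. Calculate each volunteer's difference between conditions. Report the mean with its 95% confidence interval, mean ± t × s/√n, where s is the standard deviation of the differences, n is the number of volunteers, and t is the critical value for n − 1 degrees of freedom.

A narrow interval around zero, together with similar noise and rejection rates, supports comparable recording quality. A wide interval means that the comparison is too imprecise to say much. If one volunteer stands out, look at their raw traces and electrode impedances as you normally would.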